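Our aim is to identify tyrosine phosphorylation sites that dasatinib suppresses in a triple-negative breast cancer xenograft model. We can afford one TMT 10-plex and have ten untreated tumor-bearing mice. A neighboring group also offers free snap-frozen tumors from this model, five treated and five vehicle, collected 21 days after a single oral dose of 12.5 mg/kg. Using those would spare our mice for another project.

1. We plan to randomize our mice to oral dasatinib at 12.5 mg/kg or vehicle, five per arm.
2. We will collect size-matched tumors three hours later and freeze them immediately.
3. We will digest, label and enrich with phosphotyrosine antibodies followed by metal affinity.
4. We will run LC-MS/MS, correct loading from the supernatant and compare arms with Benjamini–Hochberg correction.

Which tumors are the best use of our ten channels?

The free tumors were collected 21 days after a single dose, and dasatinib is a reversible inhibitor that clears from mice over hours. Phosphotyrosine reflects the current balance between kinases and phosphatases, often turning over within minutes. Once the drug has gone, I expect suppressed sites to recover within about a day, so three weeks is far too late.

Could those tumors still show differences? They could, but a lower TMT reporter signal only means that less of that phosphopeptide reached the instrument. Less of the parent protein, more necrosis or a different share of mouse stroma would each look like inhibition. Any lasting effect of treatment would be tangled up with these, and finding nothing would say little about what dasatinib suppresses. Mixing the two sets does not appeal to me either, since it would leave only two or three informative tumors per arm.

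The same worries are much smaller in your own design. At three hours, this dose should still be inhibiting Src family kinases, with little time for protein abundance or cell composition to change. Size matching limits differences in necrosis, and immediate freezing limits the rapid phosphorylation changes that follow loss of blood supply.

I also checked whether the analysis could erase a real effect. Dasatinib may lower a large share of the enriched peptides, so normalizing to their total would flatten the response. Your correction uses the supernatant, whose mostly unphosphorylated peptides should be unaffected, and so avoids this. Labeling before enrichment lets all ten samples share one pulldown. Co-isolated peptides may compress the ratios, but that should mainly understate suppression, and it would affect either set of tumors.

I would use all ten channels for your own mice, five dasatinib and five vehicle, collected at three hours as outlined. I am very confident in that choice. Sparing the animals would be attractive if the offered tissue could answer the question, but it would probably spend your only 10-plex on signaling that had long since recovered. Go ahead as planned.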